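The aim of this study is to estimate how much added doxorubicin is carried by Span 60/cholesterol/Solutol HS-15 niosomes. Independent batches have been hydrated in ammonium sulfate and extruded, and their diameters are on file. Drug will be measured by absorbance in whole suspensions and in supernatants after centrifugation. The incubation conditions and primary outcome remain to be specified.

The primary outcome will be 100 × (1 − supernatant concentration/total concentration) after 60 minutes in darkness at room temperature, with vesicles freshly exchanged into 0.1 M Tris, pH 9.0. Customary liposome conditions would understate achievable loading, because 60 °C apparently drains these vesicles' gradient and PBS gives about half the entrapment of Tris. Controls with Tris on both sides will estimate uptake that needs no gradient, and vesicle-free controls will reveal precipitation. Since supporting evidence is sparse, a heated aliquot from each batch will check the temperature choice.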